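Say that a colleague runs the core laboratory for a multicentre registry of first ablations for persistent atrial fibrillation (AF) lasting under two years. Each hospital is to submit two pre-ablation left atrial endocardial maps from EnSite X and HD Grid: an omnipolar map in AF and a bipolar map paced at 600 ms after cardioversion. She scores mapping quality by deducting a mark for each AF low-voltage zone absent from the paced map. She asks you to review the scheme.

The scheme would penalise hospitals for reproducible findings. Voltage at these sites depends on rate, and roughly nine-tenths of the zones absent at 600 ms are low again when the atrium is paced at 250 ms. Even a careful operator could expect to lose about two marks per patient. Absence from the slow map cannot establish poor technique.

She should require bipolar maps at both cycle lengths before ablation, with an unchanged catheter, settings and pacing site, and only beats captured 1:1. All hospitals should use a cut-off of 0.5 mV. She should also set the overlap needed for a match in advance, because about two-fifths of the surface is low at 250 ms and some agreement will be accidental.

Her readers can then mark zones as fixed when low at 600 ms, functional when low only at 250 ms, and unconfirmed when normal on both. Functional zones belong in their own column, described as rate-dependent with no claim of fibrosis. She should remove the automatic deduction and direct her review of contact and registration to the unconfirmed zones.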